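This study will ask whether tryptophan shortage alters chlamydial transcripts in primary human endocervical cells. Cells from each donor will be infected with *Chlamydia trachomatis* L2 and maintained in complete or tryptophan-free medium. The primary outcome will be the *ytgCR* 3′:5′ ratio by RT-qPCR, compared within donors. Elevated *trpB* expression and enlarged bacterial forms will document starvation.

An unchanged ratio will not count as negative merely because starvation markers appear. In established cell lines, withdrawal produces those markers without polarizing *ytgCR*, although indolmycin and interferon-gamma both reduce its ratio. That pattern has yet to be established in primary cells.

Each donor's cells will therefore also receive tryptophan-free medium with 120 µM indolmycin, with all three groups treated and harvested together. A decline under both treatments will justify withdrawal alone, while no decline under either will prompt troubleshooting. A decline confined to the indolmycin group will make that our working treatment.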